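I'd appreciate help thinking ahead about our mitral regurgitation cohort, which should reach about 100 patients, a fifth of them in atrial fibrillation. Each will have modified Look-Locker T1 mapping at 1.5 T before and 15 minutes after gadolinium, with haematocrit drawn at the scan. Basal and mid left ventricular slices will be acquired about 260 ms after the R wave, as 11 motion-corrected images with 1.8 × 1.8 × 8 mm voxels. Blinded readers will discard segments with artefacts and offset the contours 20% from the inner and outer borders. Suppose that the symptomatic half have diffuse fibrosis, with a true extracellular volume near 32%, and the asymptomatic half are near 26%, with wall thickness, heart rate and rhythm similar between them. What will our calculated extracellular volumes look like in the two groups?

My first thought is that 260 ms after the R wave falls in systole, so I wonder whether contraction could distort the measurement. Myocardial blood volume falls a little and motion differs, which might shift extracellular volume by roughly one percentage point. To erase a six-point gap, that shift would have to be several times larger and affect the groups differently, which seems unlikely with similar wall thickness and heart rate. The thicker systolic wall actually helps, because 1.8 mm pixels and 20% offsets leave a core with little contamination from cavity blood.

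I also wonder about atrial fibrillation, since irregular beats disturb registration and magnetisation recovery. However, systolic duration varies much less than diastolic duration, artefactual segments are discarded, and rhythm is balanced between groups. I would expect some extra scatter and little differential bias. The sequence's tendency to underestimate T1 is likewise shared, and it partly cancels in the myocardium-to-blood ratio.

I therefore expect your calculated values to lie near 32% in symptomatic patients and 26% in asymptomatic patients, perhaps with a common offset of a point or so. Individuals will overlap, but with about 50 per group, the difference of roughly six points should be clear.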